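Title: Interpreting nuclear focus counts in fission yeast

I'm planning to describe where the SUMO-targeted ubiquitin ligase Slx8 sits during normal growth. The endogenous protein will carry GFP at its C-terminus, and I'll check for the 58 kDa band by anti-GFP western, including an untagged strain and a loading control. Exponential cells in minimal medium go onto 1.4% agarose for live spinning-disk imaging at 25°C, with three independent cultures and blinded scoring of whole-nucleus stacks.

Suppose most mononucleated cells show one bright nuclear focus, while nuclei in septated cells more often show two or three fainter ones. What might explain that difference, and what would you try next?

The useful clue is cell-cycle timing. Fission yeast has a very short G1 and replicates its DNA around septation, so your septated cells are mostly in S phase and your mononucleated cells mostly in G2. Slx8 is recruited to SUMO conjugates through its Rfp1 and Rfp2 partners, so a single G2 focus could mark a SUMO-rich structure such as the centromere cluster, the nearby silent mating-type region or the spindle pole body. During replication, that pool could spread to additional sites, including paused forks. Newly divided nuclei also contain less Slx8 and fewer copies of each locus, which could explain faintness but would not readily explain extra foci.

One concern is that GFP impairs Slx8, allowing SUMO conjugates to accumulate and trap it. A 58 kDa band would not exclude that. However, substantial loss of Slx8 function causes slow growth, elongated cells and genotoxin sensitivity, so a defect large enough to create this pattern would probably be noticeable. If growth and morphology are normal, this is an unlikely explanation. Hydroxyurea spot tests and a SUMO blot against the untagged parent would settle it cheaply.

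The likeliest reading is that Slx8 concentrates at one SUMO-rich site in G2 and redistributes during S phase. I would next image it with red Mis6 for centromeres and, separately, Sid4 for the spindle pole body, then test whether the extra foci coincide with PCNA. Follow individual cells through division at low illumination to see whether one focus splits or new ones appear, and compare summed focus intensity as a fraction of total nuclear signal. A hydroxyurea arrest would show whether multiple foci persist after septation ends, although it also adds replication stress. Finally, pli1Δ would test dependence on the main SUMO ligase, and clr4Δ would test dependence on heterochromatin.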